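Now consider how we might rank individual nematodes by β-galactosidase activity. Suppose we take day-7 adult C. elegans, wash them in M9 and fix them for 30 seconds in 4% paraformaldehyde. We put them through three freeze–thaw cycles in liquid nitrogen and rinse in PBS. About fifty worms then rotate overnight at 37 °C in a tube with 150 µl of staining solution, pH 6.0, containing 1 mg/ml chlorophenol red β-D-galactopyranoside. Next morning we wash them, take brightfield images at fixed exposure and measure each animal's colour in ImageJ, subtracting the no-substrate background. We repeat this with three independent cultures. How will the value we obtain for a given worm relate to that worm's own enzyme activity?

Staining individual animals relies on the coloured product staying where the enzyme made it. The usual substrate, X-gal, achieves this because its released indoxyl oxidises and dimerises into an insoluble blue precipitate. Chlorophenol red β-D-galactopyranoside is designed for assays in solution, where the liquid itself is measured. Its product, chlorophenol red, is a small, water-soluble dye with no precipitation step.

The main question is therefore whether a worm can retain that dye. The freeze–thaw cycles that let substrate in also let the smaller product out. Free diffusion across a body roughly 60 µm wide takes seconds, and even a thousandfold slowing by the remaining cuticle would allow extensive exchange overnight. Fifty adults at roughly 4 nl each occupy about 0.2 µl of the 150 µl, so without strong binding, more than 99% of the product ends up in the shared liquid. Rotation exposes every worm to the same pool, and the morning wash removes most of what remains inside. Any residual tint would depend on size, dye binding and washing, none of which the no-substrate background corrects.

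Chlorophenol red is also a pH indicator, only partly in its red-purple form at pH 6.0, so the wash buffer could alter any remaining colour. This is minor beside the loss of the dye itself.

The value for a given worm will bear little or no useful relation to its own activity. The likely result is coloured liquid and nearly unstained worms in all three cultures, with any ranking dominated by noise and nonspecific retention. For imaging, the substrate should be replaced by X-gal with ferricyanide and ferrocyanide, using an incubation short enough to avoid saturation. Alternatively, each worm can be lysed in its own small well and the solution read near 575 nm after raising the pH, with a fluorogenic substrate if sensitivity is insufficient.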